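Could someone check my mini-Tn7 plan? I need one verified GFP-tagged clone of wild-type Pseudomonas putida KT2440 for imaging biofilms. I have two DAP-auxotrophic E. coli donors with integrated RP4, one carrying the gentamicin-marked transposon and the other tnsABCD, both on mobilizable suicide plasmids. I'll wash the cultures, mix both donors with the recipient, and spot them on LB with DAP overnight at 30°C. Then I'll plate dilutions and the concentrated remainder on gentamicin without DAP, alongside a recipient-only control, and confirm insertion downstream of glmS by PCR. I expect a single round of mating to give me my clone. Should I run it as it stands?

Can both plasmids reach the same recipient? Each donor has its own RP4 transfer machinery, and both plasmids are mobilizable. So no extra conjugation helper is needed. Receiving both is less common than receiving one. But an overnight spot contains a great many cells, and you need only one clone.

Could the donors block each other? RP4 entry exclusion limits transfer between them. That matters little, because each can deliver directly to KT2440. The recipient doesn't normally acquire the integrated transfer genes.

Is KT2440 a difficult host? No. It accepts RP4-mediated transfer well and has a usable Tn7 site downstream of glmS. TnsABCD directs insertion to that site. Brief expression from a suicide plasmid is enough, and the insertion stays after the helper is lost.

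Will the mating conditions suit everyone? DAP supports the donors, and 30°C suits the recipient while allowing transfer. Washing removes antibiotics carried over from the donor cultures.

Could background hide the clone? The donors can't keep growing without DAP. Some carryover might allow slight growth on the concentrated plate, but the dilutions should give clean colonies. Gentamicin is a routine selection in this strain, and the recipient-only plate will reveal spontaneous resistance. What if the yield is low? Plating the concentrated remainder covers that.

Could a resistant colony have the wrong insertion? Occasionally it could, but your PCR at glmS tests for the right one. The site is intergenic, so I don't expect the insertion to disrupt biofilm formation.

I find no reason to change this plan. Go ahead as written. I think one round of mating is very likely to give you your verified clone.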